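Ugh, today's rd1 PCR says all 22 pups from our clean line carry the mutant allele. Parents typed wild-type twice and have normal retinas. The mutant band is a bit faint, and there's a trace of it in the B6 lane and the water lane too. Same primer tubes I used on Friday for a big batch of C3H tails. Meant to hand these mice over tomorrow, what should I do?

This is almost certainly contamination, and your pups are very likely fine. A band in the water lane invalidates the run, and twice-typed wild-type parents shouldn't produce 22 carriers. The likeliest source is C3H DNA or PCR product in Friday's primer tubes, since C3H is homozygous for rd1. Next come other shared reagents or pipettes, then the lysis buffer or clipping tools.

You can rerun it today:

- Make fresh primer dilutions from stocks that weren't opened on Friday, or borrow some. Use new water, master mix and filter tips, with clean pipettes away from the gel area.
- Wipe the bench and racks with fresh 10% bleach, then water, because ethanol won't destroy DNA.
- Run the pups, both parents, B6, two water blanks and a lysis buffer blank. Add a known heterozygote or a 1:1 mix of B6 and C3H DNA last, to show what a real carrier looks like. Keep your usual cycle number.
- If you can, take fresh ear punches now with clean tools and new buffer, so dirty lysates won't cost you another day.

If the blanks are clean, the positive control works and the pups show only the wild-type band, hand them over and discard the old working reagents. If the water is clean but the old lysates still give faint bands, use the fresh punches. If the water is still positive, try another lab's bench and reagents or send tissue to a genotyping service. Only a convincing band in fresh samples with clean controls would make me check the parentage.

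Tell the recipient today that you're repeating a contaminated PCR. If it isn't resolved by tomorrow, I'd offer the mice on the strength of the parents' genotypes, asking that they wait for confirmation before breeding or dosing. Normal retinas won't settle it, because carriers look normal too.

Afterwards, split your primers into single-use aliquots and handle C3H samples last.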